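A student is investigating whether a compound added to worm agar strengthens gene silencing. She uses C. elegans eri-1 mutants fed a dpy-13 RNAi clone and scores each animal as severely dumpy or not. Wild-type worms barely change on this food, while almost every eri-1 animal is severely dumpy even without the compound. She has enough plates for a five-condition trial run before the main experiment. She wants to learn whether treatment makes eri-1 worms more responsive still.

Question 1. Most people would first make room for an effect by serially halving the RNAi food. Why might that waste the trial run?

Answer. The whole useful range may lie between the first two conditions. A visible phenotype probably requires knockdown past a threshold, and a clone that works poorly in wild type may only just reach it in a sensitive mutant. Nearly complete penetrance therefore says little about how much dose is to spare. Losing a third of the dose can bring such a response close to zero, leaving half strength and everything below it uninformative.

Question 2. How should she find her working dose?

Answer. She should adjust RNAi and empty-vector cultures to the same density and prepare 100%, 85%, 75%, 67% and 50% mixtures, where the percentage is 100 × RNAi volume ÷ total volume. She tests these on solvent-treated eri-1 worms, adding compound-treated worms if plates permit. She then takes the strongest mixture leaving about 5–20% of the solvent group severely dumpy. Because she seeks only a rise, she need not hunt for a half-maximal response.

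If the phenotype vanishes between adjacent mixtures, she can try the compound on the weaker one or test an intermediate. She goes below half strength only if penetrance is still high there. The suggested range comes from scant evidence with another clone, so her own counts decide. A potent clone that fully affected wild type would justify a wide series.

Question 3. What would make an increase convincing?

Answer. She should run eri-1 and wild type, each with compound and with solvent, on plates seeded together, because small dose differences matter on a steep curve. Every group needs vector-only plates and the same moderate temperature. Treated eri-1 worms should exceed both untreated eri-1 and treated wild type, without becoming dumpy on vector. If all groups are near zero or all near 100%, she must adjust the dose. Finally, she should confirm the effect with an inherently weak clone against another gene.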